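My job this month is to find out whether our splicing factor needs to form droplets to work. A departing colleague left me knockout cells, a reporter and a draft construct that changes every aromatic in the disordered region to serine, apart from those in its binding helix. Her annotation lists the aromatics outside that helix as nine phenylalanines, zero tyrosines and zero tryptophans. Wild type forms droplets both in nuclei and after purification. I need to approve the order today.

Is this construct broader than necessary? Replacing all aromatics misleads when it sweeps up a rarer type with a separate job. That happens in TDP43, where two tryptophans beside the spared helix support exon skipping, yet changing the phenylalanines alone is enough to stop condensation with little loss of splicing.

Here, all nine aromatics outside the helix are phenylalanines. The draft already changes just one type, and there are no rarer types to preserve or test separately. I will order it as written.

The rest is routine. I will compare droplets at matched nuclear concentrations and confirm with purified full-length protein, with and without RNA. Then I will measure reporter activity at matched expression alongside wild type, a disordered-region deletion and an RNA-binding deletion, and check native targets in stable lines near normal abundance.

If the mutant stays dispersed and rescues, that argues against a need for visible droplets. If it fails, I will report the result as ambiguous, as I would for any mutant that loses both properties.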